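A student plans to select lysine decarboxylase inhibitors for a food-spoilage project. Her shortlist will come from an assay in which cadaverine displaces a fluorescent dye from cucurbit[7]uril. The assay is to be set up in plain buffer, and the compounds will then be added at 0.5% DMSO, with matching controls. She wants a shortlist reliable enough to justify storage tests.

What could undermine the shortlist? DMSO at 0.5% erases most of the window with cucurbit[6]uril and DSMI, which matched controls cannot restore. Her host may be far more tolerant.

How can she find out? She should read enzyme-free reporter at 0, 0.005, 0.015, 0.05, 0.15 and 0.5% DMSO, in triplicate, with and without the expected cadaverine.

What should she then do? If that gap stays near its solvent-free size and well above noise, she should keep her assay. If it shrinks badly, she should use aqueous stocks or dilute separate reactions to the highest harmless DMSO level.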